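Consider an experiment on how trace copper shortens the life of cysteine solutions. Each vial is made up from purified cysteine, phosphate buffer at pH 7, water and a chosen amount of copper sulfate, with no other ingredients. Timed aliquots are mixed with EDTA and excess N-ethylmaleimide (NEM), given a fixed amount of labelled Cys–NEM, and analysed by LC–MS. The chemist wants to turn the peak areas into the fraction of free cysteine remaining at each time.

Begin with what reaches the detector. Let F be free cysteine and B be cysteine reversibly bound to a carbonyl compound at concentration P. At equilibrium, B = KPF, where K is the association constant.

NEM removes free cysteine irreversibly, so the bound form dissociates to replace it. If release is complete, the ratio of analyte to standard is

R = a(F + B) = aF(1 + KP),

where a is a fixed calibration factor.

In cells given pyruvate, F can therefore fall while B rises and R stays level. One would then omit NEM and follow cysteine's irreversible triose phosphate conjugates as relative surrogates.

These vials contain no pyruvate, aldehyde or other ketone, and no metabolism to supply one. Thus P = 0, B = 0 and R = aF. Oxidation mainly yields cystine, which NEM does not reduce, so oxidised material stays out of the signal.

The ordinary calculation follows:

F(t)/F(0) = R(t)/R(0).

Keep the NEM quench, divide each ratio by that vial's starting value, and plot the resulting fraction against time for each copper concentration.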